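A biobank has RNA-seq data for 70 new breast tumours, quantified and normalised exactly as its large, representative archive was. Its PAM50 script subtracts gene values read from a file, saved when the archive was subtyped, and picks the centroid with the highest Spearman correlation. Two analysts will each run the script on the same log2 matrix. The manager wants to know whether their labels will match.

**When do repeated PAM50 runs disagree?**

They disagree when each run draws its own random reference tumours. The centring shifts slightly, and tumours nearly tied between two centroids change sides.

**Can that happen here?**

It cannot, because both analysts subtract the same saved values. Identical inputs give identical correlations, even for borderline tumours.

**How should the biobank proceed?**

It should run the script as usual and expect matching labels. The new samples were processed like the archive, so the stored reference applies and there is no need to rebuild it.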